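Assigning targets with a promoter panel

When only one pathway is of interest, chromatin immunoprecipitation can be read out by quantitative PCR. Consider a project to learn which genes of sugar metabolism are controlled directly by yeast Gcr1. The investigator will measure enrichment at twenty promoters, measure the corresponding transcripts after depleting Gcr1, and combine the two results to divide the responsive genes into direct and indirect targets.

Enrichment over a motif at a responsive gene supports direct control. Lack of enrichment is harder to interpret, because ChIP can miss occupied sites even in its highest-resolution forms. Gcr1 motifs can show footprints without ChIP peaks, though it remains to be demonstrated that those footprints require Gcr1.

First, include independently established targets in the panel and count how many score positive. The more complete their recovery, the more a negative tells you.

Second, look up the missed targets and the responsive, motif-bearing genes in a separate high-quality ChIP dataset. Do this before starting new experiments, since another dataset can supply most of what the first lacks. Failure in both does not prove that a site is empty.

Third, retain Gcr1-dependent genes with a proximal motif as candidates. They are no more than that, as the predictive value of a motif alone is unsettled.

Fourth, if established targets remain absent across datasets, test the unresolved motifs. One way is to mutate the motif and measure expression. Another is UV damage footprinting, which uses neither antibody nor crosslinking:

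1. Check that the site has adjacent pyrimidines on either strand.
2. Irradiate cells and naked DNA, and map cyclobutane pyrimidine dimers in both by CPD-seq. Resolving single sites takes roughly 30 times the depth of conventional yeast CPD-seq.
3. Calculate normalized damage differences between the two samples around each motif.
4. Train a classifier on known bound and presumed unbound motifs, and score the candidates. Without known sites for training, use mutation instead.
5. Repeat in cells depleted of Gcr1 to confirm that the footprints disappear.

A weak footprint may go unseen. Report a dependent gene with a Gcr1-dependent footprint as direct, and leave unresolved motif-bearing genes on the candidate list.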